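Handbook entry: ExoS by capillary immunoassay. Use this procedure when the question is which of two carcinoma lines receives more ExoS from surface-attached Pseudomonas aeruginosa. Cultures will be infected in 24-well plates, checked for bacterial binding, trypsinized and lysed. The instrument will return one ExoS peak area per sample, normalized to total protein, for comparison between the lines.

1. Record peaks as protected, cell-associated ExoS, because trypsin also spares internalized bacteria, whatever the detector.
2. Count internal and external bacteria in parallel wells, staining once before permeabilization and again afterward in another color. Equally binding lines can differ several-fold in uptake and protected ExoS, as rat MTC and MTLn3 do on blots, so check yours.
3. Never divide peaks by uptake, since the internal bacteria's contribution is unknown.
4. Claim surface injection only with matched binding and viability and essentially no internal bacteria in either line. Otherwise, report both measurements and leave the route open.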